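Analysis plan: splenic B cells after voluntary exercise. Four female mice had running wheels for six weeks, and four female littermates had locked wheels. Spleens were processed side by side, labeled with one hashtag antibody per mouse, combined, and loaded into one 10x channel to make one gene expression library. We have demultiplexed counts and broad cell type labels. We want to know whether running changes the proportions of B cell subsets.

Rationale. Gene selection needs extra care when each condition has its own library. Ordinary-looking genes such as Cmss1 and Cdk8 can rise throughout one library and create subclusters that resemble a treatment effect. Such genes are found by looking for the same shift between libraries in unrelated cell types, and are excluded alongside Gm42418 and Malat1. Here, all eight mice share one library, so a library-wide shift cannot separate runners from controls. We will use the standard workflow.

Clustering. We will keep B cells that pass quality control and carry a single hashtag. We will select 2,000 variable genes, omitting our usual mitochondrial, ribosomal, dissociation and immunoglobulin variable genes, then scale, run PCA and cluster. Subsets will be named from their markers before we examine group labels.

Comparison. For each mouse, we will divide the number of cells in each subset by its total B cells. We will compare these proportions between groups, with four animals per group as the replicates, and correct for the number of subsets tested.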